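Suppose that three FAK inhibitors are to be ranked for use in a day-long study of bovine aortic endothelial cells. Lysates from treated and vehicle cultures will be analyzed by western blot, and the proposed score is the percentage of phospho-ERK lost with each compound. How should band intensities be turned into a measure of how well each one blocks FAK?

The usual calculation equates ERK signal lost with FAK activity lost, which assumes that inhibition can only lower phospho-ERK. Yet 10 µM PF-573228 raises it in subconfluent Caco-2 cells in serum, even when FAK-pY397 is down. That working drug would receive a negative score. Results differ among labs, so the direction in endothelial cells needs checking.

An ERK band sums every input to ERK, whereas Y397 is FAK's own autophosphorylation site. The two therefore need separate scores. Each phospho band also scales with protein abundance, so divide by the total protein band. Baselines drift, so divide again by vehicle collected at the same time:

R = (phospho/total with drug) ÷ (phospho/total with vehicle).

Obtain R for both kinases at about one hour and at the endpoint, using the study's doses, density and serum. An ERK value above 1 is a rise, which needs a dose series and an unrelated inhibitor or knockdown before being attributed to FAK. Report it separately, and rank the compounds by 100 × (1 − R) for pY397.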